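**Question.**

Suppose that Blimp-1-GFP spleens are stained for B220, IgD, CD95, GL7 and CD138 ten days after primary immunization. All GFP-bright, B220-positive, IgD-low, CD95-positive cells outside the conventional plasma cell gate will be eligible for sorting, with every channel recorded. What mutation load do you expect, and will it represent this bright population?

**Model answer.** The panel includes a marker that some true targets lack. Such a marker biases a sample when it decides admission, because the atypical class is never collected. GL7 apparently drops as Blimp-1 rises, so a GL7-high gate misses mutated bright cells, while admitting all GL7-negative reporter-positive cells adds mostly germline dim ones.

In this design GL7 is recorded but selects nothing. Bright cells enter at any GL7 level, and the brightness requirement already keeps out the dim cells.

The sample should therefore be representative, with mutation loads resembling those of ordinary germinal center cells. Sort as planned, directly for PCR, and report germline mismatches per hundred bases assessed.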